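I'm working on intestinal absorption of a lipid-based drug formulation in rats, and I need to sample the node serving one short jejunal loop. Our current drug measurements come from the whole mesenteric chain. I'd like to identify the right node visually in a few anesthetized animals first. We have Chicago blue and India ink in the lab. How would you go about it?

I would pilot black Chinese calligraphy ink, such as AMI. In mouse intestinal subserosa, 10 µl remains localized and reveals the node within seconds. India ink and graphite show no drainage there, while 2% Chicago or Evans blue drains but spreads too far for segment mapping. Those qualitative findings may not transfer to rats, so start with 10 µl, undiluted, beneath the ileal serosa while recording. Proceed to your jejunal loop if the spot stays small and a lymphatic and node darken within a minute. If a good pocket doesn't drain, try another ink first.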